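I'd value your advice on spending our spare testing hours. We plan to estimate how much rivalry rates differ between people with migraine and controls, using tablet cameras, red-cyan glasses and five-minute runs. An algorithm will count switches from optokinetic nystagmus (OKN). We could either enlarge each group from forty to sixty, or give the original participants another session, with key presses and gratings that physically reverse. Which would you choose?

You want the size of a difference, and all your numbers pass through the same imperfect event detector. If a detector fires falsely at a constant pace and catches only part of what happens, it lifts low rates and lowers high ones. Averaging over more people leaves that distortion untouched.

Your tablets could therefore draw the two groups together, and sixty per group would give you a tighter interval around too small a migraine effect. With laboratory eye tracking, limited evidence shows OKN overcounting slow switchers and undercounting fast ones even at correlations near 0.9, probably through that pair of errors. For tablets it is a suspicion, which your second option can test.

Take the extra session, covering slow and fast switchers in both groups. Plot OKN rate against reported rate, and against the known physical reversals, since noisy reports can flatten the line too. Its slope, h, estimates the share detected, and its intercept, f, the false detections per minute. Don't assume that a slow camera simply loses brief percepts, but check where the misses fall. Compare h, f, blinks and tracking loss across groups. Divide the gap by h if errors match, or apply (measured − f)/h separately if they differ, and publish raw and corrected estimates together.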